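A score fed by two traits can credit one with the work of the other. In two-option learning tasks, exploration is scored as picking the lower-valued option. Once rewards reverse, that option is usually the old favourite, so people with stronger habits seem more adventurous without exploring any more.

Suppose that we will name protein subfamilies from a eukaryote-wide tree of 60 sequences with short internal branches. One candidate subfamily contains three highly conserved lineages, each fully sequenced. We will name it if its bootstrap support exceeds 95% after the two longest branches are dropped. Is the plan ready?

Here too, one number decides, and whatever else raises it can pass for the property sought.

| Role | Learning task | Tree |
|---|---|---|
| Score | Lower-value choices | Support |
| Claim | Exploration | Kinship |
| Extra input | Habit | Retained ancestral residues |

We could therefore name a subfamily that never existed. The least diverged sequences can be left together, strongly supported, when their faster relatives attract one another. Dropping two extremes may leave this intact.

Before naming anything:
- Count each sequence's unique substitutions at nearly invariant columns.
- Add 100 random sequences separately by parsimony. They tend to join divergent branches.
- Remove branches attracting at least 5%, a rough cutoff, and repeat for about four rounds.
- If the candidates consistently rank slowest, report the group as indistinguishable from artifact, and withhold the name pending other evidence.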